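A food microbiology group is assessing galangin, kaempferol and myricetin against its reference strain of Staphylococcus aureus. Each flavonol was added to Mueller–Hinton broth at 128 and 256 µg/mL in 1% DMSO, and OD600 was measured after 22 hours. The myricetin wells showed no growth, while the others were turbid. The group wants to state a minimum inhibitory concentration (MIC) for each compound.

Let G(c) be growth at concentration c. Optical density combines cells with background, so G(c) = test − cell-free compound blank. Likewise, G(0) = solvent control − medium blank. Percent inhibition is therefore 100 × [1 − G(c)/G(0)].

The MIC is the smallest c that reproducibly prevents growth. Deducing "MIC > 256" from these turbid wells requires that G never rise with c. For some flavonols it does rise, with growth reappearing at twice or four times the MIC. An MIC of 32 could thus produce these same readings.

It follows that lower concentrations must be measured directly. A window may cover only one dilution, so the steps must be twofold. Other flavonols require large doses or kill without regrowth, so the upper end must stay.

Hence, run all three across 8–512 µg/mL in 1% DMSO and evaluate every well, extending downward if 8 inhibits. Report each MIC alongside any higher concentrations permitting growth. Windows are not found in every laboratory or strain, so verify any by repeating the series.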